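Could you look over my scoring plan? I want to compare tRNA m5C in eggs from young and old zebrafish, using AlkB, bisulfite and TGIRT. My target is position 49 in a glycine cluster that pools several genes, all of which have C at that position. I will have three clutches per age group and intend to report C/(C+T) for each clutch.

Your plan is sound. Pooling can mislead when some expressed members encode U at the queried position, because a U misread as C would pass for methylation, as is suspected at zebrafish Met-CAT position 20. Every gene in your cluster encodes C49, so there are no U members to supply false Cs or to dilute the signal. You need neither to separate the members nor to rescale the result. Confirm as usual that nearby unmethylated stem cytosines convert well, then calculate C/(C+T) for each clutch and compare the two ages.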